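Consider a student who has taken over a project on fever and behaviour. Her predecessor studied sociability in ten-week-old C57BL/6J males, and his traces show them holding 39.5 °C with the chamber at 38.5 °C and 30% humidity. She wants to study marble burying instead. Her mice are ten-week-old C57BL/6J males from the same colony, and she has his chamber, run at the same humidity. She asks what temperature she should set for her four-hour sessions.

When would we distrust an inherited setting? We would distrust it above all when the strain changes. A warmed mouse settles above the surrounding air by an amount that can be one degree in one strain and six in another. That is why C58/J needs air about five degrees cooler than C57BL/6J, even though it is the cooler mouse at rest. With an unfamiliar strain, you begin several degrees low and work up. You also recheck after changing the sex, age, humidity or chamber.

Now look at her animals. They are the very strain for which this setting was established, and all those other conditions match. Only the behavioural test is new, and it comes after the heating. She should set 38.5 °C and go ahead. Starting five degrees lower would spend time and animals rediscovering a number she already has.

Her procedure is the routine one. She implants transponders at least three days beforehand and records baselines. On the day, she keeps humidity near 30% and reads each mouse every five minutes until it is steady, then at least every twenty minutes, looking for 39 to 40 °C. She gives 0.5 ml of saline at the start, at two hours and at four hours. Her unheated controls receive the same injections, so that these cannot explain a difference.

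The welfare rules agreed with her veterinarian still apply. If her hottest mouse creeps toward 40 °C, she eases the chamber down. If any reaches 40.5 °C or appears distressed, she takes it out and cools it.

Afterwards, she brings the chamber down through 32, 28 and 23 °C to room temperature, allowing twenty minutes at each of the four stages, because an abrupt drop can leave mice hypothermic. She waits for baseline temperatures to return and for the flurry of grooming to pass. Then she brings out the marbles.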